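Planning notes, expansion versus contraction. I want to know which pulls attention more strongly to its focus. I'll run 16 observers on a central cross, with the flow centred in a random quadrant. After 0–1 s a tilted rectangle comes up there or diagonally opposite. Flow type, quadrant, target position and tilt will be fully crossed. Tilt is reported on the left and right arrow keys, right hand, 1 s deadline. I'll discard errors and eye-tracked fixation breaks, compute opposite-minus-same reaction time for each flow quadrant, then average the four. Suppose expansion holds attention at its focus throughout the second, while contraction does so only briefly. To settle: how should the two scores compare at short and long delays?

Attention speeds discrimination where it rests, so a focus that attracts it gives faster responses there than diagonally opposite, and a positive score. Responses also tend to be quicker when the target's side matches the key, but crossing tilt with position puts equal numbers of matching trials into both conditions. Averaging the four quadrants likewise cancels any fixed advantage of one location, since each serves equally as same and opposite.

At short delays, once the flow has had time to draw attention, both scores should therefore be positive. They may be similar, since my supposition doesn't say which initial pull is stronger. At long delays, the expansion score should stay positive while the contraction score falls towards zero, so the gap grows in expansion's favour.

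I'll bin trials by delay and test the interaction of flow type and delay on the scores. Pooling over the whole second would favour expansion simply because its effect lasts longer. The early bins will tell me which captures attention more strongly, and the late bins which holds it.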